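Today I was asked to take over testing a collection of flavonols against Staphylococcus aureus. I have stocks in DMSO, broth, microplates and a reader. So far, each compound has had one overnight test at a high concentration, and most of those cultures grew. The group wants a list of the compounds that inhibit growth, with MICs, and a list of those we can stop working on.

The discard list needs the most thought. Dropping a compound after one strong dose assumes that weaker doses must do worse. Flavonols do not always oblige. Some hold S. aureus down across only one or two dilutions, with growth back at double or quadruple the MIC. Our existing negatives therefore mean only that nothing was inhibited at that dose and time. I will record both and mark the MIC as undetermined.

What coverage do I need? Moving to a single lower dose would miss compounds that require a lot, and tenfold steps could jump over a window. Each compound gets its own twofold series from 8 to 512 µg/mL, and I will read the whole row even when the top well is cloudy. That is the change that matters most.

DMSO must be equal everywhere. Color and precipitate could pass for cells, so each concentration also gets an uninoculated blank. My percent inhibition for each will be 100 × [1 − (test − compound blank)/(solvent control − medium blank)].

One concentration reaching about 50% is enough to advance a compound. I will neither average the row nor impose a sigmoid, since either could bury a lone effective dose.

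For the compounds that advance, I will run 2–512 µg/mL and extend downward if the weakest well is inhibited. The MIC is the lowest level that stops growth reproducibly, and any stronger levels that permit growth go beside it in the report.

Could a reversal just be my pipetting? I will remake the series and log OD600 every hour for 24 hours, which will also expose inhibition that fades before morning.

I should not presume that I will find windows. The growth-curve evidence is thin, other labs report mixed outcomes, and myricetin can kill outright at high doses. I have to check our strains directly. Only rows with growth throughout will be reported as "MIC > 512 µg/mL."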